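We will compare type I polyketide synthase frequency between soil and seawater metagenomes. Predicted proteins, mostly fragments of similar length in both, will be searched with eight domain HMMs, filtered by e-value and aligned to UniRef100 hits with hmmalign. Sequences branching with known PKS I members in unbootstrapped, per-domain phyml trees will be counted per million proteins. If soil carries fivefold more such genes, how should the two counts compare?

Each count depends on the true frequency of PKS I sequences and on the probability that a fragment is detected and correctly classified. Similar fragment lengths and a shared pipeline should make that probability broadly similar in soil and seawater, while counting per million proteins accounts for the different data set sizes.

The main concern is that short fragments carry limited phylogenetic signal, and unbootstrapped trees do not reveal which placements are weak. However, the task is only to separate PKS I domains from relatives such as fatty acid synthases, which is much easier than resolving their exact branching order. Profile alignment and reference sequences anchor that distinction. Errors will be commoner for short, poorly conserved domains, but losing the same fraction in both habitats leaves the ratio unchanged. Erasing a fivefold difference would require about fivefold better recovery in seawater, which is implausible with comparable fragments.

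False positives would not cancel in the same way. An equal background in both habitats, amounting to a quarter of the true seawater count, would turn 5:1 into 5.25:1.25, or about 4.2:1. A much larger background would be needed to hide the difference, and the tree step exists to remove such relatives.

The soil count per million proteins should therefore be roughly five times the seawater count, perhaps somewhat compressed by misclassification. This is a relative frequency of PKS I sequence fragments, since one long modular gene can contribute several hits.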